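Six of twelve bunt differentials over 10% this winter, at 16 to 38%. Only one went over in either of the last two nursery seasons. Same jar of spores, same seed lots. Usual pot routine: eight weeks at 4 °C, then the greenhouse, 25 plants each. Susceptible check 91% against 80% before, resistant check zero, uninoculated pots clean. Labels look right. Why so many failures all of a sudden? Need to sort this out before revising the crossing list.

Most likely the pot test is simply harsher than your nursery, so the 10% cutoff doesn't carry over. Resistance that holds outdoors can fail after this routine, even with the checks barely moving. The eight weeks of steady cold is the probable cause, though that isn't certain. A race change is unlikely from the same jar.

1. Keep the crossing list based on the nursery results. Retain the genes that failed only in pots, flag them as possibly sensitive to environment, and combine them with other effective genes.
2. Recount by plant. With 25 plants, 16% is only about four, so the lowest failures are shaky.
3. Sow one inoculated batch in both pots and nursery, about 100 plants per differential in pots and two plots of about 140 outdoors, with a weighed spore dose, since heavier dusting could contribute.

If they fail only in pots, keep them, and don't set a separate pot cutoff, because genes respond differently. If they repeatedly exceed 10% outdoors, count them as overcome. Retest borderline cases in the nursery with spores from their bunted heads before dropping parents, since another pot test can't separate virulence from environment.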